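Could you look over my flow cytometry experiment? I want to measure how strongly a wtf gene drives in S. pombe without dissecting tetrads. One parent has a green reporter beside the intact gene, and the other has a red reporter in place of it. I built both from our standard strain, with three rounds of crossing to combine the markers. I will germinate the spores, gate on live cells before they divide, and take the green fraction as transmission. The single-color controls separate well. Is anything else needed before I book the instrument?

Yes, sequence the driver's nearest relatives in the two strains you will mate. Any of your construction crosses could have copied driver sequence into a paralog by gene conversion, creating an antidote. Rescued red spores would pull the green fraction toward half, however clean your gates are.

Rank paralogs by protein similarity to the poison, favoring antidote-only genes and keeping imperfect matches. Amplify these and the target locus with unique flanking primers, then Sanger-sequence each completely. Compare each allele with the reference, the other parent and the driver, watching for copied last-exon tracts, altered repeat numbers and changed C-terminal residues.

If one looks suspicious, switch to a verified stock or delete the locus from both parents. Run crosses with and without it, because resemblance does not prove protection and nobody knows how often these alleles arise.

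Expect a green fraction of 1/[2 − k(1 − p)], where k is the fraction of unprotected spores killed and p is the fraction of red spores inheriting full protection. Should the colors remain equal, test a single integrated copy against empty vector in a divergent isolate.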